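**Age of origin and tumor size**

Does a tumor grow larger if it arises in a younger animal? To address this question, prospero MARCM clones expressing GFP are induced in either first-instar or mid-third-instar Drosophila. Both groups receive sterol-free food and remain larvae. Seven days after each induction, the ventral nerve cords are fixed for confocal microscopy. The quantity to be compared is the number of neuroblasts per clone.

The customary approach is to count within the GFP boundary, but this is likely to exaggerate the difference. Early clones usually contain Chinmo-positive cells that sustain growth. Late clones rarely do, and within about a week their neuroblasts become quiescent-like. Many then lack GFP while remaining Miranda-positive, so an arrested tumor appears to be shrinking.

Draw the boundary from Miranda staining instead. Induce sparsely, image the complete cord, and treat each continuous cluster of supernumerary neuroblasts as one clone. Count all its Miranda-positive cells, including those with nuclear staining. Recognize normal neuroblasts by their lone, stereotyped positions in age- and diet-matched controls. Compare the groups using these totals.

Also report f, the number of green cluster neuroblasts divided by all cluster neuroblasts, for each induction age. Scarce phospho-histone H3 staining and cytoplasmic extensions support quiescence.

The fading is known only qualitatively, so there is no standard value of f. The cluster definition also awaits independent lineage tracing. Test it in young, fully labelled clones, where the two counts should coincide.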